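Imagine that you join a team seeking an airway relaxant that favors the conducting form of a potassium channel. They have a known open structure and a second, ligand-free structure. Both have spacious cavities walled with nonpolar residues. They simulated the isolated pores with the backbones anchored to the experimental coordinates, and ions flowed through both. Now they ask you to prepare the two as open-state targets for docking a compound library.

Notice that the backbones were still anchored when those ions flowed. A nonpolar cavity can close by shedding water, but its helices may first have to approach one another and turn hydrophobic groups inward. Anchors prevent that, however mobile the side chains are. Your second docking target could be a closed channel propped open.

So put both structures through the same procedure. Minimize, and let the cavities fill for about 50 ns with backbone restraints of 1000 kJ/mol/nm². Now comes the step that matters: delete every protein position restraint. Run without voltage for 200 ns or more, until cavity water, Cα distances across the pore, lining side-chain orientations and hinge hydrogen bonds all level off.

Next, launch five to ten unrestrained replicas, roughly a microsecond apiece, in 1 M KCl at 300 mV. The field is E = V/Lz, with Lz the box height. The current is I = Ne/t, for N net crossings of elementary charge e in time t. You can add runs with the inner helices restrained to see how much relaxation contributes.

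Trust a contraction only if it is modest, recurs, spares the open control and preserves the tetramer. Watch for lipids slipping between subunits, since they can dry an open pore or collapse a closed one. If they enter, add cavity dummy atoms that weakly repel only lipid tail carbons, and verify water and current against unmodified replicas where lipids stayed out. Report the entry, because its biological role is unresolved.

A non-conducting verdict needs both hydration and current well below the control. A couple of dozen waters may remain. Confirm similar hydration at 150 mV and 0.15 M salt.

If the second pore stops conducting, drop it from your open-state targets and report its deposited and relaxed forms separately. The evidence for this approach covers few channels, so seek experimental support before calling it the physiological closed state. The real gate might be the filter or a bundle crossing.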